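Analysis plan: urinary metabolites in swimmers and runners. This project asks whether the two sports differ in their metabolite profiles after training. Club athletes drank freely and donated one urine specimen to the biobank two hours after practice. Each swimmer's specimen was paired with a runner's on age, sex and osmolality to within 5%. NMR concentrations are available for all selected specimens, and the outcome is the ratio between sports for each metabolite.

We will use standard osmolality normalization. It can manufacture a group difference when one group's urine is more dilute, because any signal that stays constant is then divided by a smaller number in that group. Here the specimens are paired on osmolality, so the divisor almost cancels within each pair. We therefore have no need to exclude metabolites according to how closely they follow dilution.

Spectra will undergo the laboratory's routine review of assignments and fits. Isolated readings under the quantification limit will be retained with a flag, and metabolites with nondetects will be analyzed with a model for censored data.

Each concentration in µmol/L will be divided by its specimen's osmolality in mOsm/kg, giving roughly µmol/mOsm, and then log transformed. We will subtract the runner's value from the swimmer's and apply a paired t-test, controlling the false discovery rate at 5%. Mean differences will be converted back to geometric mean ratios with 95% confidence intervals. Conclusions will concern relative urinary composition, as single specimens do not measure total output.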